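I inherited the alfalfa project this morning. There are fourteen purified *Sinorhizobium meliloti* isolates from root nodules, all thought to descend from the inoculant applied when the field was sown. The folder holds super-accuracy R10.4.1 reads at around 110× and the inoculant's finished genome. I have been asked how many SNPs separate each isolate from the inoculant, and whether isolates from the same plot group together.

I'll map first, but Clair3's `--haploid_precise` could mistake a plot's defining SNP for heterozygous and erase it everywhere. Revisiting Clair3's positions would never show me that, and letting every heterozygous call through would mostly add noise. So I need BCFtools candidates too. I'll tally bases at the combined positions in all fourteen isolates, entering N unless both strands clearly agree. Repeats stay if mapping is unique and depth normal. I don't know whether assembly works better in rhizobia, so I'll check both routes against some Illumina data and test shaky groups with polished assemblies.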